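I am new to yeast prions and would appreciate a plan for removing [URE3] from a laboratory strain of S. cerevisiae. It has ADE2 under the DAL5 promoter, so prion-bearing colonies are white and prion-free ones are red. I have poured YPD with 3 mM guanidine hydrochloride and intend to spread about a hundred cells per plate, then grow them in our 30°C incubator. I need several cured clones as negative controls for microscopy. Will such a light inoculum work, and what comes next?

The usual first choice is to grow single colonies on 3 mM guanidine, and it suits your experiment. A light inoculum becomes a concern when plates are kept at about 22°C, because that dose can then delay or prevent colony formation even in wild type. Yours will be at 30°C, where it has little effect on growth. You can use the plates you have poured without a preliminary dose series.

1. Start from a fresh white colony. Suspend it, estimate the cell density and dilute it to give about a hundred cells per plate.

2. Spread equal volumes on guanidine plates and plain YPD. The untreated cells will show how often the prion is lost spontaneously.

3. Incubate both sets at 30°C until the colonies are easy to pick, usually two to three days. Guanidine inhibits the Hsp104 activity that generates new prion seeds, and the divisions that build each colony dilute the existing seeds.

4. Pick several separate colonies and restreak each on the medium it came from. Two or three single-colony passages in total are customary. Keep the lineages apart so that your final clones are independent.

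5. Plate each lineage on drug-free medium with limiting adenine, and allow the color to develop. Calculate the cured fraction as red colonies divided by all colonies, and compare the treated lineages with the untreated ones. Give any lineage that remains mostly white another passage on guanidine.

6. Restreak uniformly red colonies without drug to confirm that they stay red. Check that they grow on glycerol, since guanidine can induce petites, which would be poorly matched controls.

7. Freeze several confirmed clones along with the original strain.

For microscopy, grow the cured clones and their parent in the same drug-free medium, and plate a sample of the parent culture to confirm that it still carries [URE3].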